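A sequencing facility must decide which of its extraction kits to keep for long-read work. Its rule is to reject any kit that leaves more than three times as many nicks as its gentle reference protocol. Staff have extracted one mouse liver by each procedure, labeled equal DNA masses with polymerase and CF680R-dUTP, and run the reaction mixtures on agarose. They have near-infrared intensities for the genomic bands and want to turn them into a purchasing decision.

The decision rests on a ratio, so begin with what enters it. Let incorporated dye give signal S for the reference and kS for a kit. The dye stock also supplies fluorescent impurities that run at the genomic position, adding B to each lane. Distance from the free nucleotide does nothing to remove this term. The observed ratio is therefore

R = (kS + B) / (S + B),

which rearranges to

R − 1 = (k − 1) × S / (S + B).

Any positive B shrinks the apparent excess. If, hypothetically, B equals S, a kit with k = 4 gives R = 2.5 and wrongly passes. A dye calibration divides numerator and denominator by the same slope, leaving the error intact.

To recover k, drive B toward zero. Relabel the extracts and put each reaction through a P30 gel-filtration spin column before loading. Because the size of B is not established, run no-DNA and no-polymerase controls before and after purification, and require nearly blank purified lanes. Subtract the remaining no-polymerase signal, divide by DNA mass measured after cleanup, and only then apply the threefold rule.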